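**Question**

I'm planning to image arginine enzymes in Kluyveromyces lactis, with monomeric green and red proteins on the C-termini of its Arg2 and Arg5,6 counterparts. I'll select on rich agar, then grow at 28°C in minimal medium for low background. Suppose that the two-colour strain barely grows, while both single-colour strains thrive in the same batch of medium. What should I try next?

**Best answer**

Most people would blame the medium, but thriving single-colour strains would rule out a bad batch. Consider instead that two attachments may be sharing one molecular assembly. Each can strain its contacts, and together they may exceed what it tolerates. Even one fluorescent fusion can silence a light-driven pump in frog egg cells, possibly through obstruction or poor delivery.

Your colours could therefore be cutting off the arginine supply, with rich agar concealing it, and you'd waste time blaming a sick clone. In Saccharomyces cerevisiae, individually tolerated C-terminal tags on these proteins can jointly cause auxotrophy, although cleavage should leave Arg2's known partner untagged. Binding maps can't clear a pair, and even genotype changes which pair fails, so in your species this is only a suspicion.

Spot washed tenfold dilutions of untagged, single-colour and independent two-colour isolates on minimal medium with and without 1 mM arginine. If I'm right, only the doubles should fail, and arginine should rescue them. Then image the enzymes in separate strains, or move or change one tag and repeat the plates.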